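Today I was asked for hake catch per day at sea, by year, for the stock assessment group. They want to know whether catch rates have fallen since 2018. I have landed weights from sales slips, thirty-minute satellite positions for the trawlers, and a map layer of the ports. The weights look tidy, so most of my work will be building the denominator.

My denominator depends on seeing every port call, yet even with compulsory reporting, something like an eighth of trips could lack a port fix at one end. Polygons would fuse trips and depress catch rates, and flagging gaps would repair nothing.

I'll take each silence and subtract the steaming time to port and back out. An inbound disappearance, an outbound reappearance and enough leftover time mean a call, with cutoffs tuned per port on known trips. I'll corroborate calls with sales slips, then set arrivals and departures from travel time to the dock before summing days.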